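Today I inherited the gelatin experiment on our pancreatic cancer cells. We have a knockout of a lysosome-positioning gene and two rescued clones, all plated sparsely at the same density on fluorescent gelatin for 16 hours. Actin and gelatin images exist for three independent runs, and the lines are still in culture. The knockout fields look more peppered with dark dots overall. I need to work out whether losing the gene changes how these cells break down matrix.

I should count dots beneath cells and away from cells separately. Released vesicles can carry protease, and distant degradation may change far more than local degradation. Scoring only beneath cells would miss that, while pooling would dilute it.

Using actin masks, I will calculate inside dots per degrading cell and outside dots per cell-free area, with an unseeded coverslip as the blank. Outside dots might be footprints, so I will track the lines on this same gelatin, since speed depends on substrate. If the knockout is no faster, travel is an unlikely explanation, though secretion will still need direct evidence.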